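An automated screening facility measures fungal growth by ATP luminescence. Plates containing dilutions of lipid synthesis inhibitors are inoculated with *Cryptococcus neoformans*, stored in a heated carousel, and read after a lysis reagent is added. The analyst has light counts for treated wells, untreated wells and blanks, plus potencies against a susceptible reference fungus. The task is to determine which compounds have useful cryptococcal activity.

Start with what produces the signal. At drug concentration c in atmosphere a, the light is approximately

L(c, a) = B + G(a) × f(c, a),

where B is background, G is the signal from untreated growth, and f is the fraction remaining under treatment. Normalizing gives

f(c, a) = [L(c, a) − B] / [L(0, a) − B].

G cancels, but f still depends on the atmosphere. This matters because CO2 modifies cryptococcal membranes and can increase sensitivity to lipid synthesis inhibitors. An ungassed carousel measures f at about 0.04% CO2, while the question concerns tissue, at about 5%. Averaging more wells only sharpens the estimate for air. The value at 5% has to be measured, and the procedure follows from that.

1. Gas must be the only variable. Dispense two copies of each twofold series in RPMI 1640 with 165 mM MOPS at pH 7, adding fluconazole as a benchmark. Exclude serum and Tween 80, whose fatty acids could mask inhibition.
2. Seed both copies from a common stock at 1,000 cells/mL in 200 µL, under seals that pass gas. Keep one in air and one in 5% CO2 for 72 hours, each at 35°C.
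3. The denominator must be sound. Confirm stable pH and ample untreated growth, then normalize within each atmosphere. Otherwise, slower growth in CO2 would count as drug action.
4. Define M(a) as the lowest concentration at which f is essentially zero, checking that this corresponds to visually clear wells.
5. Compute S = M(air)/M(CO2). If air never reaches the endpoint, substituting the highest dose gives a lower bound. Since endpoints commonly wander by one dilution, require S ≥ 4 across repeats.

Report both endpoints. Advance compounds whose M(CO2) is near their reference potency, set aside those inactive in both atmospheres, and leave air-only negatives unclassified. The algebra does not predict S, and experimental support extends only to triazoles and one desaturation inhibitor, so determine it for every compound.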